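A blank blot might suggest that stalled proteins don't aggregate in yeast. But the reporter can be at fault. GFP, stripped of lysines so that it escapes disposal, accumulates poorly, possibly because the edits also upset its folding.

An enzyme can mislead in a similar way. Cut a floppy loop from a DNA polymerase, and lost activity seems to prove the loop vital, when the cut has also removed one neighbouring residue that positions DNA. Each edit damages something it was supposed to spare.

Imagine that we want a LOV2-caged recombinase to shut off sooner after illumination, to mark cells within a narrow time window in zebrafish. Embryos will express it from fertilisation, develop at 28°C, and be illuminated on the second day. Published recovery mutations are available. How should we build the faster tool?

Any such edit asks one property to move while its structural neighbours stand still, and shared parts often prevent that. The counterpart of GFP's folding, or the polymerase's grip, is the cage holding the recombinase inactive. If it loosens, cells marked on day one will be assigned to day two.

In yeast LOV2–Cre, recovery mutations often increase dark activity, perhaps by unsettling the dark fold. Results elsewhere are mixed, so suspect this in fish and check. Build several candidates, and compare each with the parent in lit and unlit embryos of equal age. Discard those that leak or fail to respond. Then vary the dark gaps between pulses to estimate shut-off in the complete fusion, where a tenfold gain in isolated LOV2 may shrink to twofold or less.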